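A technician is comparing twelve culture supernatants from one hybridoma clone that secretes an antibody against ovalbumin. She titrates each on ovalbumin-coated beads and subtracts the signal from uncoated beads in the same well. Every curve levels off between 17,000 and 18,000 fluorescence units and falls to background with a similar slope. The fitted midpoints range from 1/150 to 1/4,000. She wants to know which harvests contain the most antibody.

**Question 1. When would ranking bead titrations by EC50 be misleading?**

It misleads when samples level off at very different heights, as polyclonal plasma samples can, sometimes by orders of magnitude. EC50 locates the midpoint of each sample's own curve, so a low curve and a curve a hundred times taller can receive the same score. Area under the curve or a single-dilution signal would preserve that difference.

**Question 2. Does that concern apply to these harvests?**

It does not. All twelve reach 17,000 to 18,000 units with similar slopes, so there is practically no height difference to lose. More of this one antibody simply moves the curve toward greater dilutions, and EC50 measures that movement.

**Question 3. How should she rank them?**

She should fit signal = Bottom + (Top − Bottom) / (1 + (d/EC50)^slope), where d is the reciprocal dilution, check the residuals, and sort by EC50. The harvest with its midpoint at 1/4,000 ranks first. Confidence intervals will help her judge whether close neighbors can be told apart.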